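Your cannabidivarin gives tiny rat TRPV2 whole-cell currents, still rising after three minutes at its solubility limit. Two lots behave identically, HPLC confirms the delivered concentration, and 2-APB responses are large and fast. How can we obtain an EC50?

Prime with heat, then record warm, since even sensitized rat TRPV2 can respond too slowly at room temperature. In calcium-free, agonist-free solution at -70 mV, ramp once to about 60 °C at 5 °C/s. Then hold at 42 °C and apply ascending concentrations, each to a plateau. Subtract the 42 °C baseline and fit an apparent EC50 for heat-primed channels. Use one cell per coverslip, and heat vehicle and untransfected controls identically.

This may not work for every cannabinoid. If currents don't level off with both time and concentration, measure potentiation of 2-APB instead:

1. Find a 2-APB concentration giving about 5% of the maximum, trying 100 to 500 µM.
2. Add 10 µM cannabidivarin, with 10 µM cannabidiol on separate cells as a positive control. Look for a large increase.
3. Test about 0.03 to 30 µM in half-log steps, staying below the solubility limit with matched DMSO. Preincubate for three to five minutes, then coapply 2-APB. Check at a low concentration that longer preincubation adds nothing.
4. Use one concentration per cell and fresh coverslips, since washout is slow. Include vehicle controls, because repeated 2-APB can itself sensitize.
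5. Normalize to a final saturating application of 2-APB plus cannabidiol, and fit a Hill curve with at least five cells per point. Flush the lines with ethanol and then buffer to prevent carryover.

Report this as an apparent EC50 for potentiation at that 2-APB concentration. If only cannabidiol potentiates, try probenecid as the partner. If neither approach works, give the fractional response at a stated time and concentration.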